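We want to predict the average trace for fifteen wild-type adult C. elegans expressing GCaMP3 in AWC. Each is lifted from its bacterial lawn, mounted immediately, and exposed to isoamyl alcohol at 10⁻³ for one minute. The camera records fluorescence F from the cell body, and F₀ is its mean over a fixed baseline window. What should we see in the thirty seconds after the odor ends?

Write each normalized trace as

(F − F₀)/F₀ = g(τ)r(t) + e(t).

Here r(t) is the removal response of a starved animal, τ is time off food, g is the fraction of that response expressed, and e(t) covers noise and spontaneous activity.

It is tempting to set g(0) somewhat below one. However, feeding can act as an off switch for this response, by a mechanism that is unsettled, so take g(0) ≈ 0. Only e(t) remains, and because it is not timed to the odor, it largely averages away. The predicted mean is therefore roughly flat, even at this concentration. Individual maxima will still be positive, so judge them against buffer-only switches.

To recover r(t), we must increase τ by holding worms on a food-free plate. The shape of g is unknown, so sample 0, 15, 30, 60 and 120 minutes in separate animals, counting mounting time. Use the shortest reliable interval throughout, and record without odor too, because long starvation also changes e(t).

Evidence for g(0) ≈ 0 varies between laboratories. Test it by recording fed and starved animals in one session.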